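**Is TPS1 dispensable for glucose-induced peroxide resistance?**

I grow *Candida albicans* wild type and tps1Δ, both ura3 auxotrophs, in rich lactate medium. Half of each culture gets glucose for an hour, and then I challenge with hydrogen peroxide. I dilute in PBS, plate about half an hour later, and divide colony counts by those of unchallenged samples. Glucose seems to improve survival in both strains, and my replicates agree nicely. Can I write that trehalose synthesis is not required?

**Best answer**

First, test whether the mutant survives your diluent. Lactate-grown tps1Δ cells can lose viability within 20 minutes in PBS, apparently through hypoosmotic shock. Dilute each strain into PBS, fresh growth medium and 1 M sorbitol, hold for your longest handling time, and plate. Divide each count by the count from medium. Include glucose-treated and peroxide-treated cells.

Your normalization does not necessarily remove this loss. If d is the fraction surviving dilution:

Measured survival = true survival × d(stressed) / d(unstressed).

Peroxide injury or glucose could change these fractions, creating or hiding protection just as consistently in every replicate.

Then repeat the experiment as follows.

1. Use sterile 1 M sorbitol for every dilution, quench and wash, unless it recovered cells poorly. Treat the wild type identically.
2. Switch to prototrophic strains with matched markers. Trehalose is made from UDP-glucose, so uridine auxotrophy is a concern.
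3. Titrate peroxide for each strain. The mutant needs a lower dose, at which either a rise or a fall in survival is measurable.
4. Plate promptly. From 10⁷ cells/ml, four transfers of 100 µl into 900 µl give about 100 colonies per 100 µl. Plate earlier dilutions of stressed samples too.
5. Within each strain, compare survival with and without glucose at the same dose.
6. Measure trehalose before and after peroxide, since it can be undetectable after glucose alone.

Hold off on "not required". With sorbitol, prototrophs and lower doses, expect glucose to protect the wild type but not the mutant, whose survival it can even reduce. How much of that reversal comes from the diluent alone is unknown. Evidence for the PBS loss is limited and there is no general correction factor, so rely on your own recovery test.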